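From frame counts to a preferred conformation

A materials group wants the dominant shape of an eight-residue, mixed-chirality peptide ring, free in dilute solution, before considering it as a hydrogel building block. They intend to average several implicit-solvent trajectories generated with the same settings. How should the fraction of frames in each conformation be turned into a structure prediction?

Identical settings give every trajectory identical barriers. Write a basin's observed fraction as f = p + b + e, where p is its true population, b is the protocol's bias from trapping or energetics, and e is random error.

Averaging repeats shrinks e but preserves b. That term matters: small cyclic peptides in implicit solvent vary more between protocols than between repeats, and repeats can share a non-native favorite.

Averaging four protocols instead leaves a bias of (b₁ + b₂ + b₃ + b₄)/4. An excess confined to one is quartered, whatever its cause. A recurring excess can still prevail, but wrong basins tend to differ, and the pooled winner is usually near-native.

Hence run replica exchange with Amber96/OBC and Amber14SB/OBC (eight replicas, 300–455.5 K, 1 μs per replica, 1 ps exchanges), plus simulated tempering with Amber96/OBC and Amber14SB/GBN2 (eight temperatures, 300–500 K, 10 μs, 6 ps exchanges). Omit the first 10% and weight the protocols equally by drawing equal numbers of 300 K frames. Align, reduce to backbone principal components holding 80% of the variance, and report the largest HDBSCAN cluster's centroid.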